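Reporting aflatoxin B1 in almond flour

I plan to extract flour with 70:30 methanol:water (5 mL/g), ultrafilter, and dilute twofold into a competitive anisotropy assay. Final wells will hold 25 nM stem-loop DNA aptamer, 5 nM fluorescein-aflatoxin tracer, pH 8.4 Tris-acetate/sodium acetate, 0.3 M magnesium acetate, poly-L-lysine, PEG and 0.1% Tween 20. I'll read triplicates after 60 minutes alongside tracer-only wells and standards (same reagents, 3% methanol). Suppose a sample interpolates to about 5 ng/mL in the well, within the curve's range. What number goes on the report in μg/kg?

The arithmetic would give me 5 ng/mL × 2 × 5 mL/g, or 50 μg/kg, but that assumes sample and standard wells behave alike. Ultrafiltration removes proteins and particles while letting methanol through, so a twofold dilution leaves 35% methanol in my sample wells, against 3% in the standards.

What does that much methanol do? It weakens base stacking and the hydrophobic contacts that hold aflatoxin in the aptamer. With 0.3 M magnesium, poly-L-lysine and PEG present, it may also change how the DNA associates or aggregates. Magnesium stabilizes the stem, but I can't expect it to preserve binding affinity across such a solvent change. Even a roughly twofold loss of affinity could release a substantial share of the tracer, and a larger loss is plausible at 35%. Released tracer lowers anisotropy, exactly as toxin does, so clean flour could produce this reading.

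Methanol also raises viscosity and alters fluorescein emission. The viscosity would push anisotropy upward, but I have no reason to expect cancellation. Tracer-only wells can't reveal lost aptamer binding, and landing within the curve's range doesn't validate the result.

So I would put no number on the report from this run. The nominal 50 μg/kg is most likely an overestimate and could be entirely a false positive. I would first run a toxin-free well with aptamer, tracer and 35% methanol to see the size of the shift. Then I would evaporate the extract and redissolve it to give 3% methanol in the well, using standards in identically treated blank almond extract and a flour spike to check recovery. Dilution alone would need to be about 23-fold, leaving only about 0.4 ng/mL even if the nominal result were real, which may be too little to measure. I would report from the corrected assay, or from immunoaffinity cleanup with HPLC or LC-MS/MS.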